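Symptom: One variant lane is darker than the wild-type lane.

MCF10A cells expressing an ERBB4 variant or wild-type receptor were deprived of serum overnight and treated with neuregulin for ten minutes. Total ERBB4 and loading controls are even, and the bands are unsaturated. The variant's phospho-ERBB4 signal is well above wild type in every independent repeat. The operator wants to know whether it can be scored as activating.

Divide the variant's phospho/total ratio by the wild-type ratio in each repeat, and score the consistent increase as activating. The weakness of overnight starvation plus a short pulse is that it can miss activation. When a variant matches wild type, it therefore needs another blot after eight days in serum-containing, EGF-free medium, with and without neuregulin. This variant already exceeds wild type, so its activity was not missed and the ordinary reading holds. Record the fold change, total receptor and stimulation conditions. Longer deprivation is unnecessary for this call.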